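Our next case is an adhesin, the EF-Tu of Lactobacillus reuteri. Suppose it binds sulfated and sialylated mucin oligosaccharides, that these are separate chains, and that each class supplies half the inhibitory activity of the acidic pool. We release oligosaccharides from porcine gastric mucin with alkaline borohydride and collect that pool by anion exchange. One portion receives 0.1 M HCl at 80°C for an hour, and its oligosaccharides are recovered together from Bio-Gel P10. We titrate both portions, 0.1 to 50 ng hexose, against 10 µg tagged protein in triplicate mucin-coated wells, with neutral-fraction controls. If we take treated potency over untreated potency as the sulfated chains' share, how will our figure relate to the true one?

Sialic acid is attached through an unusually acid-labile ketosidic bond. An hour in 0.1 M HCl at 80°C removes nearly all of it, while largely sparing sulfate esters and the oligosaccharide backbones. The sialylated chains thus become neutral, and the sulfated chains keep their activity.

Because we recover the oligosaccharides together, the newly neutral backbones remain in the treated portion and still count as hexose, while the lost sialic acid contributed essentially nothing to that measurement. A nanogram of hexose therefore carries about the same amount of sulfated chains before and after treatment, and the two titrations can be compared directly.

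We might wonder whether surviving sialylated chains could be credited to sulfate. If 5% survived, our ratio would move from 0.50 to roughly 0.53, and even 10% would bring it only to 0.55, a shift that triplicate wells would hardly resolve. To reach a misleading 0.7, about 40% would have to survive, which is not realistic for soluble oligosaccharides under these standard desialylation conditions.

Our figure will therefore come out close to the true share of one half. Taking potency as the reciprocal of the dose giving half-maximal inhibition, we will need about twice as much treated hexose as untreated hexose for the same effect, while the neutral fraction will inhibit little or not at all. That twofold shift correctly assigns about half the pool's activity to its sulfated chains.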